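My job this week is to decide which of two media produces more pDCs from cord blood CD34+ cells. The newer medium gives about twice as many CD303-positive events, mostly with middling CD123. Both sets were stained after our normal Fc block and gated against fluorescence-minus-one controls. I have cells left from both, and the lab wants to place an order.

Those extra events may just be holding antibody nonspecifically, probably on CD64. Normal blocking can miss this, and controls that omit the antibody cannot show it. I will restain both cultures with and without human IgG plus TruStain FcX, using 2.5 µL each in 50 µL total for 15 minutes at room temperature, with no wash before staining. Evidence across protocols is thin, so I must confirm that intermediate cells lose CD303 while CD123-high cells keep it. If they do, only the CD123-high CD303-positive yield will decide our order.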